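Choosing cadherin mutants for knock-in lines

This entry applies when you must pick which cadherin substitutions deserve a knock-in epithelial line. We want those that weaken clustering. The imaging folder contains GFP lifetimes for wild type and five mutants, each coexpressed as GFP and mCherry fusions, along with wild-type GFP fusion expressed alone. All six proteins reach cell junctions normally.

Only wild type has a donor-only measurement, so the shortlist must wait.

1. Image every mutant with and without acceptor in one session. Despite normal trafficking, a distant substitution can shift a flexibly linked GFP's lifetime as much as FRET does. Nobody knows how often.
2. Calculate E = 1 − τDA/τD from that mutant's amplitude-weighted lifetimes with acceptor (τDA) and without (τD). Borrowing wild type's baseline understates FRET if the mutant's is longer, and overstates it if shorter.
3. Shortlist from these efficiencies, or you may spend months engineering a mutant that clusters normally.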